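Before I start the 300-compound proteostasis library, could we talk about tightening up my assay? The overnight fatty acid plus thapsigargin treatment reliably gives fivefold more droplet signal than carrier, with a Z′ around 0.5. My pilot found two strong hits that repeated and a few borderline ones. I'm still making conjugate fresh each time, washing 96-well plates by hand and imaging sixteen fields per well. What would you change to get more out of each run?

First check that the assay detects chaperone rescue. Fatty acids alone may supply much of your signal, and heavy palmitate can hide rescue despite a good Z′. The threshold may vary between cells, so test 0, 50, 100 and 200 µM palmitate plus 25 µM oleate, with and without thapsigargin, each with and without 500 µM TUDCA. Use the lowest load where thapsigargin clearly adds lipid and TUDCA reduces it, and recheck Z′. Then trim the labor.

1. Make one conjugate batch for the screen and retests. Freeze single-use aliquots at −20 °C and compare once against fresh.
2. Reanalyze the pilot with four, six and nine fields, keeping the fewest that preserve Z′ and both hits. Confirm at your chosen load.
3. Add concentrated fixative directly to the medium and combine lipid and nuclear stains to reduce washing.
4. Run duplicates on separate days, about eight plates at 80 compounds each, with carrier, fatty acids alone, induced vehicle, TUDCA and a pilot hit on every plate.

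Flag wells with low nuclear counts, then retest hits and borderlines as dose responses. Counterscreen without thapsigargin to identify general lipid effects, and watch for translation inhibitors, which can relieve ER stress nonspecifically.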